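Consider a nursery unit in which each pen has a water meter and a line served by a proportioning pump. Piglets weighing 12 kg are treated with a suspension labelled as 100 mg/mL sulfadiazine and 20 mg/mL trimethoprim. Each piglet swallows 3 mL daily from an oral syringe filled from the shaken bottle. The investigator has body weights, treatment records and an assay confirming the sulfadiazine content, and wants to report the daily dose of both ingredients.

The labelled ratio gives the right answer here. It becomes unreliable when a combination product is made into a concentrated aqueous stock and pumped through drinking lines. Along that route, the less soluble ingredient can be left behind while its partner arrives near target, so each needs its own assay at the drinker. These piglets received the shaken product by syringe. The pump and pipes played no part, and both ingredients were swallowed together.

Calculate the dose as product concentration times volume given, divided by body weight. For sulfadiazine, 100 mg/mL × 3 mL ÷ 12 kg gives 25 mg/kg per day. The label ratio is 5:1, so the trimethoprim dose is 5 mg/kg per day. Repeat the calculation with each piglet's recorded weight, and note any dose that was missed or spat out. No water assay is required.

Report these figures as administered oral doses, naming the formulation and the dosing interval. How much of each drug was then absorbed is a separate question, which calls for plasma measurements.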